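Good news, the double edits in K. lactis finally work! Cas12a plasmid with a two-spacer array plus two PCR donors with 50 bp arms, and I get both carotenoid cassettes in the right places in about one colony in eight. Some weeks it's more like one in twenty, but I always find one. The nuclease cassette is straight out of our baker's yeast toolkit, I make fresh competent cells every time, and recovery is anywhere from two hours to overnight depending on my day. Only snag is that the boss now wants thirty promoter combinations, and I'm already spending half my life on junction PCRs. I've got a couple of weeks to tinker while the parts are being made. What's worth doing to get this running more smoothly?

I'd spend the fortnight making correct colonies easier to spot and reducing each build to one integration. Your system works, but at one in twenty you need about sixty colonies for a 95% chance of a hit, which hurts across thirty strains.

If the combinations form a grid, say five promoters by six, build and verify five strains carrying the first cassette, cure the plasmid, then add the six versions of the second. Each final strain then needs only one edit. If the cassettes needn't sit apart, joining them at one locus does the same job.

The best efficiency gain is probably longer arms, because K. lactis favors end joining and 50 bp is marginal. Clone 500 to 1,000 bp flanks into reusable donor backbones now, and use about 1 µg of each linear donor. If random integration still dominates, delete KU80. Expect fewer colonies but a much higher correct fraction, and use that background for all thirty so they stay comparable.

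In week one, compare short and long arms with three-hour and overnight recovery, using one batch of cells and scoring each locus in about 24 colonies per condition. Then stick to the better recovery time, remembering that overnight colonies can be siblings. If one locus lags, replace its spacer. I'd leave the nuclease cassette alone unless both loci remain mostly wild type, in which case try a native K. lactis promoter. In week two, rehearse with a frozen batch of competent cells, which could save you the daily preparation.

For screening, pick by color if pigment requires both cassettes, but take a range of shades, since weak combinations may be pale and the darkest may carry extra copies. Use one three-primer PCR per locus, giving different sizes for wild type and insertion, in 96-well format. Save the remaining junctions and promoter sequencing for the finalists, and keep two or three independent clones per combination so an odd integrant doesn't decide your ranking.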